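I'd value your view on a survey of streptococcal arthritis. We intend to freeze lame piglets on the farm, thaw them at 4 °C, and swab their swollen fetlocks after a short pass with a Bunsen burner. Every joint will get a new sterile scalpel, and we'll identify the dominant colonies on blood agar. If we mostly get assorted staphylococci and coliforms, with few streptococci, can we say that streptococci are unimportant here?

Carry-over between piglets is what most reviewers would ask about, and your new scalpels take care of that.

However, you would be arguing from absence in a sample taken through a barely treated outer layer. Organisms left alive on that layer can join the sample and crowd out the one being sought.

Fetlock skin is a troublesome example, probably because brief heat doesn't get into its hair and wrinkles. Its flora could dominate your plates and hide streptococcal colonies. You would undercount them, and might dismiss a real cause of lameness, so I wouldn't draw that conclusion.

Put 70% alcohol on the cleaned skin first. Wait until it has evaporated, clear the bottle and wipes from the bench, and only then flame for 2–4 seconds. This seems to give far fewer mixed cultures than flame alone, though it hasn't been rigorously tested and plenty remain. Begin each piglet with a normal-looking opposite fetlock, where there is one, to show your background. Track mixed growth separately in control and swollen joints, and treat overgrown plates as inconclusive for streptococci.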